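A dendritic cell depleted of Sec22b can show normal lysosome staining while its endosomes carrying the enzyme IRAP almost vanish, possibly through misrouting. The depletion is meant to block delivery from the endoplasmic reticulum. But IRAP also supports antigen presentation, so that route may get undue credit. One intervention removes two things, and we count only one.

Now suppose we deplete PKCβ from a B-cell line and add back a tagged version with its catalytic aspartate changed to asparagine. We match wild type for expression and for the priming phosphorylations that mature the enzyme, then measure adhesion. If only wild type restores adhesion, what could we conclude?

Again, one alteration carries the whole argument, and functions that share parts can fail together. Here the active site also helps set the protein's shape, so we might credit catalysis with work done by partner binding.

Failed rescue by one mutant does not show that catalysis is required. In the related PKCα, primed D463N binds ATP over 1,000-fold more weakly than wild type and can behave differently in cells, while equally inactive D463H mimics or exaggerates wild type. Laboratories' results are mixed, and for PKCβ this is only a suspicion. So make at least two inactive substitutions, titrate their ATP binding, and repeat the rescue at matched levels, trusting most the one whose regulation follows wild type.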